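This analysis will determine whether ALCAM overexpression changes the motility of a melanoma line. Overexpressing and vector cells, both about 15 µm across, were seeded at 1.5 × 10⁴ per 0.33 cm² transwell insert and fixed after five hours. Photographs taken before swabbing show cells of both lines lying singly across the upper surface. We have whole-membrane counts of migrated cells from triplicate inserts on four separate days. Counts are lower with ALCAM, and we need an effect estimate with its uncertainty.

Raising an adhesion protein can distort a transwell comparison when cells spend hours crowded together and hold one another above the pores. That did not happen here, because both lines were still lying singly at fixation. This fits the short incubation and the starting coverage of about 8%, calculated as cell number × footprint ÷ membrane area. The existing counts will therefore receive the standard analysis.

1. We will average the three inserts for each line on each day, treating days as the independent replicates.
2. We will divide each day's ALCAM mean by its vector mean and take the natural logarithm.
3. We will calculate the mean, m, and standard deviation, s, of the four log ratios. The 95% confidence interval is m ± 3.18 × s ÷ √4.
4. We will exponentiate the mean and limits, and plot them beside the four daily ratios.

An interval entirely below one will be reported as reduced individual cell migration with ALCAM under these conditions. No further seeding conditions are needed.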